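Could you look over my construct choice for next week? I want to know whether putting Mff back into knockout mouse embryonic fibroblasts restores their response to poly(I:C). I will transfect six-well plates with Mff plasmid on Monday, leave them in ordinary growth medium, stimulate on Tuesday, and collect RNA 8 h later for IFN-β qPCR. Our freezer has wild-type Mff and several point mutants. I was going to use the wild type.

Use the wild-type plasmid, as you intended. The construct becomes a concern when these fibroblasts are made into stable lines, where wild-type Mff can end up so heavily phosphorylated at S146 that it no longer supports cytokine induction. Your cells will be stimulated the day after transfection, with no selection. Expressed that way, wild-type Mff is only partly phosphorylated and restores the IFN-β response.

On Monday, transfect the knockout cells, bringing total DNA to 1.25 µg per well with empty vector. Give the knockout controls and wild-type fibroblasts the same total amount of empty vector alone.

On Tuesday, transfect half the wells in each group with 1 µg/mL low-molecular-weight poly(I:C), leaving the others unstimulated. Your 8 h harvest falls when the knockout's deficit is strong. Normalize IFN-β mRNA to your reference gene and calculate induction over the matching unstimulated wells. Read a clear rise above the knockout, toward the wild-type cells, as rescue.

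Leave the mutants in the freezer and start on Monday.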